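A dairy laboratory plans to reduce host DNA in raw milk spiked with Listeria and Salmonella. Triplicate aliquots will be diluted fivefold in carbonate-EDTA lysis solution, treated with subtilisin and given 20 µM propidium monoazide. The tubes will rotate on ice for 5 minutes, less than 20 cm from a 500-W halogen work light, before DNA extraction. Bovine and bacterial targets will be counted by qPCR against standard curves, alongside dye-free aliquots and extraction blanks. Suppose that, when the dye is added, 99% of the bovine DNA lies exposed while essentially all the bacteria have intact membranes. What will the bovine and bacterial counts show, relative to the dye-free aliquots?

Propidium monoazide is excluded by intact membranes, but it binds exposed DNA and, under bright light, attaches covalently and prevents amplification. Milk's opacity could hinder that step, but here the milk is diluted fivefold, and EDTA and subtilisin break up the light-scattering casein. With mixing close to a strong lamp, activation should be adequate, while the ice limits heat damage to the bacteria.

Bovine counts should therefore fall sharply, at best to about 1% of the dye-free value, a delay of roughly 6.6 cycles. Any exposed targets that escape modification will make the drop smaller. Listeria and Salmonella counts should stay essentially unchanged, enriching bacterial targets relative to bovine ones by up to about 100-fold.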